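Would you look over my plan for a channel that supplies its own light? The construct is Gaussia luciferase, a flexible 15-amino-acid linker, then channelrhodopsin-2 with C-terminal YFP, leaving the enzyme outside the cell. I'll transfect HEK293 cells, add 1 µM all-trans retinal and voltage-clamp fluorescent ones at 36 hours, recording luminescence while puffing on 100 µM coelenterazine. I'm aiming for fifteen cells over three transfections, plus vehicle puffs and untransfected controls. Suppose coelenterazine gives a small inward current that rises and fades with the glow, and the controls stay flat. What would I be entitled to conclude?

My first question is whether the enzyme can supply enough excitation. Channelrhodopsin-2 needs roughly 1 mW/mm² for substantial activation, or about 2 × 10¹⁷ photons per cm² per second. If I allow a million luciferases per cell, each emitting roughly ten photons per second, the surface flux is only about 10¹², some five orders of magnitude short.

But the tether holds the enzyme within several nanometres of the retinal, and its blue emission overlaps the channel's absorption well, so resonance energy transfer is plausible. At an illustrative 10% efficiency, I get about one excitation per channel per second. With openings lasting around 10 ms, roughly 0.5–1% of channels would be open. In a cell capable of a nanoamp under bright light, that means picoamps to perhaps tens of picoamps. A small current is therefore reasonable. The channel also closes much faster than the glow fades through washout or enzyme inactivation, so I would expect the two to track.

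Could the chemistry produce the current instead? Vehicle puffs cover solvent and mechanical effects, and untransfected cells cover coelenterazine acting on native channels. Neither covers the reaction products, coelenteramide and CO₂, which would also follow the glow. However, roughly ten million turnovers per second, or even tenfold more, would raise local product concentrations only to around a micromolar or less as they diffuse away. That is negligible acid against the bath buffer, and I see no good reason to expect a coelenteramide-gated current.

I would conclude that the fusion works as a coelenterazine-driven channel, most likely through its own luciferase exciting channelrhodopsin, with weak activation. I couldn't yet claim a demonstrated transfer mechanism or enough current to fire neurons. Comparing with a saturating blue flash in each cell would give the efficiency, and a luminescent fusion with a non-photoactivatable channel would confirm the route.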